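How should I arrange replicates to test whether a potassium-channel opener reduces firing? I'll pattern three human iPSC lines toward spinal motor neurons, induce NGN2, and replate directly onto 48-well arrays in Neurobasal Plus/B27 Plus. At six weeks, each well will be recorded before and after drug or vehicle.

Before counting wells, consider that these cells meet a rich supplement while still open to regional signals. That can alter what they become, and replication cannot rescue an experiment on the wrong cell type. Immediate Plus pushes NGN2 neurons posterior, possibly via retinoids. This is why forebrain work calls for patterning before doxycycline and a week in Neurobasal with retinoid-free B27 before Plus.

The push may well occur in your wells too, but it misleads only if the conclusion requires an anterior identity. Spinal motor neurons are posterior already, so yours doesn't.

Spread drug and vehicle across every plate and line, and express each well's firing relative to its own baseline. Run about three independent differentiations per line, treating wells within each as technical replicates. Replate straight into Plus as planned, with no week's delay.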